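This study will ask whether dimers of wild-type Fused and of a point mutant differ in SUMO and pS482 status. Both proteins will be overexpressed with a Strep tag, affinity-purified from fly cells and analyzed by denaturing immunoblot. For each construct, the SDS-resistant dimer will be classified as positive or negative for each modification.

Blank intact bands will be recorded as undetermined, because the Fused dimer masks both epitopes even while reacting with anti-pT158/S159. Each dimer will be excised to exclude pre-existing monomers, electroeluted, concentrated and incubated in 2× SDS loading buffer (−18°C, 4 to 8 days). Equal intact and incubated aliquots will be probed for SUMO, pS482 and the tag. A pair will qualify only when the tag shows dimer in the former and monomer in the latter. Classification will rest on the dimer-derived monomers.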